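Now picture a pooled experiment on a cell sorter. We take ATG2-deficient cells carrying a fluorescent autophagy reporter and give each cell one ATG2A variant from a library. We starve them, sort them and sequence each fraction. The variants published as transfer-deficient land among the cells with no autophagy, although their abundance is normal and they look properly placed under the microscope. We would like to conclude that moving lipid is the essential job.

Most of you would first sort more cells or add more variants. But those mutations might all weaken membrane tethering too, and a properly placed protein can still miss its second membrane. Such defects have been reported, though only in one unquantified test-tube observation. So check yours. Purify them, titrate them alongside wild type, and measure liposome capture by membranes on beads, with a no-protein control. If they tether normally but cannot transfer, your conclusion has support. Until then, you must say that either activity could explain the failed rescue.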